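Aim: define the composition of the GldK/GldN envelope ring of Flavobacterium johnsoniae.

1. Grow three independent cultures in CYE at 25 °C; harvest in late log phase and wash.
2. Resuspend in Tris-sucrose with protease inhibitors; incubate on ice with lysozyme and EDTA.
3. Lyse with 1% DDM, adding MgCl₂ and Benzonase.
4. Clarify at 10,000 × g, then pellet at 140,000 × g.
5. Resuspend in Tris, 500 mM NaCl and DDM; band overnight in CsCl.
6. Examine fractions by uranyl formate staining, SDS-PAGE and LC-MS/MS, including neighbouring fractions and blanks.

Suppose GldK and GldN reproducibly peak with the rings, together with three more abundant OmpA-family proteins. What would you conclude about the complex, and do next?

Proteins can share a CsCl band because they belong to one complex, or because they ride on different particles of similar density. Neighbouring fractions and blanks address smearing and carryover, but cannot separate those possibilities. Nucleic acid is an unlikely bridge after Benzonase, and 500 mM salt should disrupt most casual electrostatic binding, including that caused by lysozyme itself.

The lysis steps deserve more attention. Lysozyme on ice need only open the wall, and may leave large peptidoglycan fragments that escape the clarifying spin but pellet with the rings. OmpA-family domains commonly bind peptidoglycan, so these fragments could carry all three proteins, whether travelling independently or attached to rings. In addition, the magnesium supplied for Benzonase counteracts EDTA and stabilises lipopolysaccharide, favouring outer membrane patches that resist DDM. Either carrier would recur in every culture, be invisible to protein identification, and perhaps be inconspicuous beside well-defined rings in negative stain.

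Greater abundance does not settle the matter. A true subunit could outnumber GldK and GldN, but common envelope proteins on residual wall or membrane would readily do so too. Even co-immunoprecipitation could recover both on a shared fragment.

The reasonable reading is that GldK and GldN very probably form the ring, while the OmpA-family proteins remain co-purifying candidates with a substantial risk of being passengers. Two checks should precede any larger model. First, split the ring fraction, digest one half thoroughly with mutanolysin, and re-band it beside the mock-treated half, confirming digestion by muropeptide release. Intact rings that lose the three proteins would argue against their being core subunits. Second, process a gldK deletion strain identically. Unchanged banding without rings would indicate an independent carrier, including membrane patches. Association that survives digestion and depends on rings would justify testing for direct contacts.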